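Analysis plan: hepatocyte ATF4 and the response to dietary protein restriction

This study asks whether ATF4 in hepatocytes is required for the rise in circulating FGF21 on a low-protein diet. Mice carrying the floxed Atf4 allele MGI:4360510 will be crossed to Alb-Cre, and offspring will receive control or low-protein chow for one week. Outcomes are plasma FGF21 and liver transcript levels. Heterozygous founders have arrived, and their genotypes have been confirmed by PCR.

The conventional analysis would test for a diet-by-Cre interaction among floxed homozygotes. Here that interaction could vanish whatever ATF4 does, since the allele is reported to be null without Cre through cassette disruption of its first splice donor. Support is confined to one colony and does not include liver protein, so Cre breeding will depend on the following checks.

We will sequence every insertion junction and examine splicing by RT-PCR. Cre-free heterozygote intercrosses will be scored for departure from 25% homozygotes at weaning, and for survival, weight and eye size.

The decisive measure will be ATF4 protein in thapsigargin-treated hepatocytes from homozygous and wild-type littermates. PERK phosphorylation will confirm stimulation, and blank wild-type lanes will trigger assay troubleshooting. Using background-subtracted, loading-normalized signals, we will calculate R = induced homozygote / induced wild type and interpret it against wild-type variation.

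If R is near one, phenotypes are normal and a subsequent Cre pilot removes the protein, the interaction analysis will proceed. Intermediate values will add wild types to every comparison. If R is near zero, we will substitute liver-targeted knockdown or another validated allele.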